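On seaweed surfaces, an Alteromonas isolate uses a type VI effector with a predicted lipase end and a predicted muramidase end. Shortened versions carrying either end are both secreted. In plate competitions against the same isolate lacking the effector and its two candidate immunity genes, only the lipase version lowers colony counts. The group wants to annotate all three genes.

A prey cell dies only if a domain is delivered, finds a vulnerable target and escapes neutralisation. Roughly,

killing = delivered activity × susceptibility × (1 − protection).

Deleting immunity sets the last factor to one but leaves susceptibility unknown. If that is zero in Alteromonas, an active muramidase kills nothing, and its immunity gene has nothing to rescue. How often this happens is unknown, so test it by changing the prey.

Check whether periplasmic expression of the muramidase harms laboratory E. coli. Foreign prey add a second source of death, namely every other antibacterial effector the attacker carries. Delete those and the native study effector, keeping immunity and structural genes. Confirm that Hcp secretion persists while killing falls to the secretion-deficient level.

Now supply empty vector, full effector or either truncation, and verify secretion. Compete against both species carrying neither, either or both candidates, comparing log counts within species. The gene that alone rescues prey from a truncation is its partner. If the muramidase kills neither species, try other prey or conditions before annotating it as inactive.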